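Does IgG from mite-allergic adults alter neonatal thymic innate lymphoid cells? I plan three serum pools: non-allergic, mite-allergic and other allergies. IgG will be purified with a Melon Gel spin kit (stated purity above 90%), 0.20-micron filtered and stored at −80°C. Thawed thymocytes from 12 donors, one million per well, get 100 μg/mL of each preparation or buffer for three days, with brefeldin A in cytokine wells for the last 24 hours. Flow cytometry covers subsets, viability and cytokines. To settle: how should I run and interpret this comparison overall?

The first consideration is what accompanies the IgG. Melon Gel retains other serum proteins and lets IgG flow through, so some IgE could survive. However, even allergic serum typically holds only around 0.1 to 1 µg/mL IgE against about 10 mg/mL IgG. Complete carry-through would therefore give roughly 1 to 10 ng/mL in culture, with only part of it mite-specific. To matter, this trace would need to activate the few IgE-receptor-bearing cells in thawed thymocytes, without added allergen to cross-link it, strongly enough to shift innate lymphoid cells. That is unlikely, and IgE depletion is not a prerequisite.

Cell numbers are a more practical limit. If innate lymphoid cells make up roughly 0.01 to 0.1% of thymocytes, each well starts with 100 to 1,000, before losses. That can support an overall frequency, but small cytokine-positive subsets may require combining wells.

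A full day of brefeldin A can also reduce survival. Every arm receives it, so it would distort the comparison mainly if toxicity were severe or unequal, which the viability stain will reveal. Subset frequencies can come from wells without it.

The comparison can run as planned. Process the three pools together, match buffer volumes, and test all four conditions within each thymus donor. Gate live, CD45-positive, lineage-negative, CD127-positive cells, carefully excluding T-cell precursors, and report counts alongside percentages. Mite-allergic versus non-allergic IgG is the main contrast, while buffer shows the general effect of adding IgG. A change confined to the mite pool supports an effect of that pool's IgG, whereas a change shared by both allergic pools suggests a broader association with allergy. The twelve donors establish consistency across thymuses for these particular pools, so extending the result to allergic adults generally would take independent pools.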